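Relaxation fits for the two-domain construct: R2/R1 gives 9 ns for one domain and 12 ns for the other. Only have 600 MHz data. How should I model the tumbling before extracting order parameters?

Fit a separate diffusion tensor to each domain, starting with axial symmetry. The difference suggests partly independent tumbling, although a rigid, elongated molecule can produce it if the domains' NH vectors are oriented differently.

Use each domain's structure and only rigid residues, excluding those with NOEs below about 0.65 or exchange broadening. Compare isotropic, axial and fully anisotropic fits in ROTDIF or TENSOR2. If you have a full structure and one tensor fits both domains equally well, use that instead.

Then fix the tensors and run model-free analysis with R1, R2 and NOE, keeping to the simplest adequate models. Report the order parameters as relative to each domain's effective tumbling. One field won't reliably separate interdomain motion, which needs a second field and extended model-free analysis.

Check R2 on a diluted sample first, since self-association inflates correlation times.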